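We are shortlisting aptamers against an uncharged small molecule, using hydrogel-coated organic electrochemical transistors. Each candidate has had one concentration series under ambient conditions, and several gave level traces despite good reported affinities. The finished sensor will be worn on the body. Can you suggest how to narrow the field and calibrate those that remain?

Rescreen every candidate from about 18 to 37 °C, and calibrate at the wearing temperature in the intended fluid. With uncharged targets, the output reflects the aptamer's change of shape. Temperature alters its starting shape, so the signal can vanish or invert while binding continues, however carefully you rezero. At each temperature, fit the signed response to S = Smax·c/(K + c), where c is concentration. Accept reproducible responses in either direction, and discard only candidates silent throughout your usable range. Few sequences have been characterized this way, so measure each one.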